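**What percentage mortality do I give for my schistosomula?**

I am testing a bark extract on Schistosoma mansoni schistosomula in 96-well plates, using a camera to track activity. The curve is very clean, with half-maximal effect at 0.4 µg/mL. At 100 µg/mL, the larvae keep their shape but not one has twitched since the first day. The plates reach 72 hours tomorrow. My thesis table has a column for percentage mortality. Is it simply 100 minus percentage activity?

Run a live/dead stain on those same larvae tomorrow before you fill in that column. Your subtraction gives motility inhibition, and a paralysed larva looks just as still to a camera as a dead one. Juvenile liver flukes can remain alive for days at about a thousand times a motility IC50, so neither total stillness nor a potent curve estimates killing. That evidence is limited and comes from another species, so you need your own measurement.

1. Take the final movement reading and express it relative to solvent controls at 72 hours, since control activity can drift.
2. Prepare a dead control by heat-killing some spare larvae.
3. Immediately wash test and control larvae three times with phosphate-buffered saline at 37°C, taking care not to aspirate them.
4. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL. Incubate for 20 minutes at 37°C in the dark. These are conditions for juvenile liver flukes, so validate them on your controls.
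5. Image both channels. Green without red indicates active enzymes and intact membranes, and counts as viable. Red without green counts as dead. List ambiguous larvae separately.
6. Confirm that solvent controls are green and heat-killed larvae are red. Also image unstained, extract-treated larvae, because plant extracts can fluoresce.
7. Calculate viability as 100 × viable / examined and mortality as 100 × dead / examined. Give counts and replicates for every dose.

Label 0.4 µg/mL as the motility IC50, and describe still, green larvae as "immobilised but viable at 72 hours". To learn whether they recover, wash the extract out of parallel wells and continue culture.

If you cannot stain, report the number moving and write "not determined" under mortality. Another camera run would not settle it. An extract that only paralyses may still be useful, but call it schistosomicidal only once death is confirmed.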